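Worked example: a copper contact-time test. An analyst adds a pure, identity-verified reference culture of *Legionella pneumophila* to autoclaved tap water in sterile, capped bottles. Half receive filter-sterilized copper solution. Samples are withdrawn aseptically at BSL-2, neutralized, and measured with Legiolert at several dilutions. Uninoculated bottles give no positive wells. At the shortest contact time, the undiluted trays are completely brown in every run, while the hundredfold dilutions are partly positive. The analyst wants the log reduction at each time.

Read the most probable number (MPN) directly from the partly positive trays. Count the large and small wells showing brown color or turbidity, consult the manufacturer's table, and multiply by the dilution factor. Completely positive trays supply only lower bounds. For each contact time, calculate log reduction = log10(untreated MPN / treated MPN), and report the variation among replicate bottles.

Water from real plumbing would need more work. It carries a mixed community, and another species established at one outlet can repeatedly saturate trays even though a nearby tank yields true positives. In that setting, randomly selected positive wells from every tray need species-specific PCR before the trays are discarded, concentrations are reported, or treatment is assessed.

Here, however, the water was sterilized and received a single verified organism. No other species is present to produce the signal, and the uninoculated bottles support the aseptic handling. Identifying individual wells would add nothing useful. The repeated saturation simply means that enough cells survive a brief exposure to exceed the undiluted tray's range. The analyst should proceed with the calculation and describe the result as a loss of culturable cells.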